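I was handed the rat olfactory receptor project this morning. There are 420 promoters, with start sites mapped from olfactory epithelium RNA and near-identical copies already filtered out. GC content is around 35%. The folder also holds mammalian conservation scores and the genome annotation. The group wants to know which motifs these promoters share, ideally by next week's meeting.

Ordinarily I would train the background on these promoters, but that could bury real homeodomain sites, whose modest excess looks unimpressive amid so much A and T. So I'll also run the same search against a background of all rat promoters and merge both lists, since either run could lose something.

That may admit compositional artifacts, which I'll weed out afterwards by testing enrichment over dinucleotide-preserving shuffles, clustering near the start and conservation, corrected for motif number. Neither background is proven best, so I'll check that the family's known motifs reappear.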